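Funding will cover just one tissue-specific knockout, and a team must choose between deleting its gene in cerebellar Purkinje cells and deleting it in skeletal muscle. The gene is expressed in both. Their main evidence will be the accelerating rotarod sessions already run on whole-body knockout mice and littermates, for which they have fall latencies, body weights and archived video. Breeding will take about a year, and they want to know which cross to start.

The choice depends on what produces any latency gap. A mouse first keeps pace with the rod, and may then cling and rotate before dropping. Poor coordination tends to shorten the first stage, whereas poor grip can shorten the second. Identical fall times can therefore favor different crosses.

From each video, take the trial's end time, E, the number of passive rotations, and the time of the first full one, A. Without a rotation, set A = E. The later stage lasts B = E − A. Averaging preserves sums, so for controls minus knockouts:

gap in mean E = gap in mean A + gap in mean B

Scoring E alone confounds these terms, and scoring A alone discards one. Estimate both, accounting for sex and repeated trials, and resample whole animals for confidence intervals when B has many zeros.

A gap mainly in A makes the cerebellar cross reasonable. A gap mainly in B, with fewer knockout rotations, directs attention to holding on. In that case, check weight and wire hanging before choosing muscle, because heaviness or low motivation could also explain it. Neither pattern proves which tissue is responsible.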